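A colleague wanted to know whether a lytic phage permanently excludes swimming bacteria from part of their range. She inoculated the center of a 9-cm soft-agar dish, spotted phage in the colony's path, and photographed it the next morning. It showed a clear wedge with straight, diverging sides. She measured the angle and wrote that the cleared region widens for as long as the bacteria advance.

Extending those sides is customary, but the dish may end before their course changes. Killed bacteria leave attractant uneaten, which can steer both flanks inward until they rejoin, carrying only a narrow infection onward.

She should start near a corner of a 24-cm plate, place phage 2 cm ahead, overlay mineral oil, and image for 48 hours. Subtracting consecutive frames isolates the front. The outcome is steady only when gap width there plateaus and infection speed matches front speed. Simulations with exponential latent periods, or with nutrient and attractant merged, would repeat her mistake.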